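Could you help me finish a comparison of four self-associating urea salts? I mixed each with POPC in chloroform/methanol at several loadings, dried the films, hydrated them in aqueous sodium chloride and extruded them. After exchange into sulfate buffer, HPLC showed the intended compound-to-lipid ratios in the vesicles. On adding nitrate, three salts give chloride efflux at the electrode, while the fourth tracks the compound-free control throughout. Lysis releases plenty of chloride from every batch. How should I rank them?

Rank them from the data you have. A flat trace would call for a DMSO retest if the amphiphile had been added to finished vesicles from a water stock, although that effect is inconsistent and needs checking in each assay. Yours went into the lipid film, and you confirmed that they stayed with the vesicles, so delivery from a stock cannot explain the negative. Normalise each trace to total chloride, subtract the control, and plot efflux at a fixed time against loading. Order the three active salts by those curves, and report the fourth as showing no detectable transport at the incorporated loadings.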